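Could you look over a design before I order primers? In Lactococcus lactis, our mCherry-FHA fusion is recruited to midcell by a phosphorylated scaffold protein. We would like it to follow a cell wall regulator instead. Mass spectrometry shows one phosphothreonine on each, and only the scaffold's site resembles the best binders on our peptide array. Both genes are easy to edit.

Most people would first exchange the residues three positions after each phosphothreonine. Yet even wider swaps can leave the scaffold recruiting and the regulator invisible, since binding may involve a second surface. Model both full-length phosphoproteins with your domain and find scaffold-only contacts beyond the motif. Disrupt each side separately, then together. Weaker midcell fluorescence supports the contact, provided phosphorylation and sensor levels hold and no aggregates form. Also image FHA domains with other preferences. If all choose the scaffold, its site may simply be more plentiful or exposed. Evidence for either explanation is limited, so test both.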